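What else is in your signal? Microbiologists measuring growth by cloudiness in coloured wood liquor also measure the liquor. When bacteria lighten it, the lost colour cancels some of the gained cloudiness, and growth reads low even against an uninoculated blank.

Tumour imagers applying an enzyme-activated probe also measure unactivated probe. Left unwashed, it glows enough to brighten healthy tissue and flatten the contrast. In each case, an uncounted contributor shares the readout and obscures a real difference.

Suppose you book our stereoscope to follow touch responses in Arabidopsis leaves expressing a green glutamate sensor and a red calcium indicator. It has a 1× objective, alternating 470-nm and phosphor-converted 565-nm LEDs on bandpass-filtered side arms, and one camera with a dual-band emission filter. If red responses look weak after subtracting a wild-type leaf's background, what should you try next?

The wild-type leaf is an incomplete blank too, because it lacks the green sensor. Like unactivated probe, that sensor could raise the baseline, shrinking red ΔF/F until a responsive leaf looks insensitive.

We would suspect the illumination. These 565-nm LEDs have a side peak near 425 nm that can cross an excitation filter and light up green indicators. Its importance in leaves needs testing, but unlike those other backgrounds, it can be prevented optically.

Before raising the power, insert a 450-nm longpass in the 565-nm arm. Image green-only and wild-type leaves with and without it. If the green-only leaf's excess signal drops beyond normal transmission loss, repeat your recordings with the longpass before interpreting or unmixing them.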